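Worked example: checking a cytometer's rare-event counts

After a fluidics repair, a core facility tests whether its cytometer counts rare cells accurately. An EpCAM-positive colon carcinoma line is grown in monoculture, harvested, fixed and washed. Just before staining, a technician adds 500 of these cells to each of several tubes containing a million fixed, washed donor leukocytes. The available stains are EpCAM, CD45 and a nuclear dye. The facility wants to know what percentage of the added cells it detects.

A hasty result that added EpCAM and CD45 double-positive events to the tumor count would risk inflating recovery with leukocyte background. Such events deserve attention in patient blood, where real tumor cells can carry CD45. Living tumor cells can acquire it over hours of exposure to leukocyte vesicles, and recovering them calls for a lineage cocktail, with CD45 used only to subdivide candidates.

These cells, however, grew alone and were fixed before they met any leukocytes. They had no opportunity for that uptake, and ordinary carcinoma lines start out CD45-negative. The conventional gate is therefore correct.

1. Stain the mixtures alongside a tube of tumor cells alone and a tube of a million leukocytes alone. Prepare single-stain controls for compensation.
2. Set scatter limits wide enough to contain the fixed tumor cells, then select nucleated singlets. Skip viability gating, since every cell is fixed.
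3. Place the EpCAM and CD45 boundaries using the unmixed tubes and fluorescence-minus-one controls. Check that the pure tumor cells fall in the EpCAM-positive, CD45-negative region.
4. Acquire each mixture at a modest rate, so that tumor cells seldom pass the laser together with leukocytes. Record the fraction of the tube acquired.
5. Count EpCAM-positive, CD45-negative events, and subtract the count in the same gate from an equal amount of the leukocyte-only sample.
6. Calculate percent recovery as 100 × corrected count / (500 × fraction acquired).
7. Compare the mean and spread across tubes with the facility's acceptance limits. If recovery is low, examine pipetting, washing losses, clumping and the fluidics.

No additional markers or genomic confirmation are needed. The result describes how well this preparation and instrument detect CD45-negative cells, which answers the facility's question. It does not establish how completely the same gate would recover tumor cells from a patient.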